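An experiment begins, for the cells, when we first handle them, and their reaction can end up in the result. Replating MC3T3-E1 bone precursor cells activates a stress pathway for hours, possibly because spreading stretches their membranes. With the controls already activated, a drug's real effect on that pathway may be hidden.

Brain endothelial cells made from stem cells seal less tightly if replated without a ROCK inhibitor, which helps them attach. Adding pericytes, their supporting cells, restores the seal and looks like enhancement. A disturbed control can thus either conceal an effect or create one.

Exercise.

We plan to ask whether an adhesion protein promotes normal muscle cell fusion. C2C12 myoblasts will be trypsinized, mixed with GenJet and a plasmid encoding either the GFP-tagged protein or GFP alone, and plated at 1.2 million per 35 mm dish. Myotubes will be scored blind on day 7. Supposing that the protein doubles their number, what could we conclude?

Solution. Both groups are dissociated and loaded with foreign material shortly before their abilities are tested. Such treatment can lower the baseline, so that repair resembles improvement. GenJet transfection in suspension does leave many C2C12 cells rounded and few fused, although the cause is unproven. The GFP control is thus like the weakened barrier, and the adhesion protein might act like the pericytes. Doubling could reflect rescue from the procedure, with no bearing on normal fusion.

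The remedy here needs no protective drug. Transfect attached myoblasts at about 95% confluence, under just 200 µL serum-free DMEM. Add 2 µg plasmid and 8 µL GenJet, premixed for 15 minutes in another 200 µL. Incubate for 20 minutes, add 2 mL growth medium, and switch to differentiation medium after 3.5 hours. Confirm that the GFP controls form elongated myotubes, and then ask whether the protein still increases their number.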